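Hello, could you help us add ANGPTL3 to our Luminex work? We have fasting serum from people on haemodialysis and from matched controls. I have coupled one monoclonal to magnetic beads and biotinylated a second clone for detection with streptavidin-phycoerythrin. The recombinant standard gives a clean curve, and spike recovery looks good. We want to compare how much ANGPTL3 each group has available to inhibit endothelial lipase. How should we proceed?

Most people would run that pair and interpolate, but on beads, as on plates, two different clones also count monomers. These appear to dominate serum, while inhibition requires trimers. Good recovery of your mostly trimeric standard cannot expose the overestimate.

Put the same N-terminal monoclonal on the beads and in the detection reagent, so that only oligomers offer a second binding site. Calibrate with verified trimer. Then assay size-fractionated serum, expecting one early peak that rises with a wild-type spike but barely responds to a trimerisation-defective mutant. Once that holds, compare your groups.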